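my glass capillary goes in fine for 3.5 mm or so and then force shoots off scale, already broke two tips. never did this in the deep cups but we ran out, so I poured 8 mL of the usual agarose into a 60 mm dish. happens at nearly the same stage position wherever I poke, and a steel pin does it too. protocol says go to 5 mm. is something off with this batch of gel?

You're almost certainly hitting the bottom of the dish. A 60 mm dish is usually only 52 to 55 mm across inside, so 8 mL makes a layer about 3.5 mm deep. That explains why the steel pin stops at the same position, and nothing here suggests a bad batch. You can confirm it by holding a ruler against the side.

Pour about 22 mL instead, which gives 9 to 10 mm and fits a standard 15 mm tall dish. You want several millimeters below the tip, because the rigid floor raises the force before you touch it. If agarose is short, use a cut-down 50 mL tube or a small beaker filled to at least 10 mm. Pour it in one go, since topping up a set gel leaves an interface that can show in the trace.

Before fitting another capillary, lower the steel pin gently to find the floor and set a travel limit at least 1 mm above it, allowing for any difference in probe length. Measure your 5 mm from first contact with the gel, and stay near the center, away from the meniscus. Check the sensor's zero and try a small known weight too, since going off scale can damage it.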